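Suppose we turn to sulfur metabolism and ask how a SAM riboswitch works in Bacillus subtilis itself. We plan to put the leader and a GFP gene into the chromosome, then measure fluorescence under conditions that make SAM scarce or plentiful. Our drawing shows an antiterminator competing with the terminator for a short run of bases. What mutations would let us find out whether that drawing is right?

A hairpin can be fully complementary and still terminate poorly. You might want to swap every contested pair across the stem, expecting darkness. Yet in the yxjA purine switch, assayed in E. coli, that leaves expression on. Whether our SAM switch shares this sensitivity is unsettled, so we design with it in mind.

Take the pairs whose 5′ bases both structures use. Swap one, then two, then three, working separately from each end, and compare with the original at both SAM levels. Keep going only while switching survives.

What if a mutant stays bright? Before blaming the drawing, strip the aptamer and upstream antiterminator strand identically from mutant and original. Check against blank and no-terminator strains that the stripped original is dim. If the mutant outshines it beyond replicate scatter, you have located a leak, though you haven't explained it. Use fewer swaps or the other end. If they are equally dim, look for accidental pairing with what you removed, and redesign.

And when a small change keeps the cells dark in both conditions, count that as support and stop swapping.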